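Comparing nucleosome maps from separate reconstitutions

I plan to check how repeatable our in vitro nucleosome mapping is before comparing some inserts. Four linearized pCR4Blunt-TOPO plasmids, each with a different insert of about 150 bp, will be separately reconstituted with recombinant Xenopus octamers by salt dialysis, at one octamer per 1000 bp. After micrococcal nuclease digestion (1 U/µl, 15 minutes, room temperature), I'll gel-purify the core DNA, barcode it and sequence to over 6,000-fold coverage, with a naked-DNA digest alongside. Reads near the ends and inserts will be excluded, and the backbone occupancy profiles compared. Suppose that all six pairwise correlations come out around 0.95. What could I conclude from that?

If these maps agreed well and still misled you, the likeliest cause would be a bias shared by all four. Micrococcal nuclease prefers AT-rich sequence, and size selection and library preparation add their own preferences, so identical backbones could correlate for reasons other than octamer placement. To explain 0.95 by itself, though, that bias would have to overwhelm nucleosome protection. At one octamer per 1000 bp, most of the DNA is exposed and gets digested, and a discrete core band consists mainly of protected fragments. Your naked digest should reveal any dominant cutting preference. It can't fully reproduce preferential loss of AT-rich cores, which may alter peak heights, but that affects accuracy more than repeatability.

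The other step that control can't see is mixing between samples, since backbone reads look alike whichever tube they came from. Manufacturing this agreement would take wholesale mixing, whereas barcode misassignment is usually around a percent or less. Your insert reads provide a free check, as each insert should appear almost entirely under its own barcode. The inserts themselves should barely disturb the distant backbone, because nucleosomes this sparse seldom constrain one another.

You could therefore conclude that reconstitution, digestion and sequencing give highly repeatable backbone occupancy profiles under these conditions, and go ahead with the insert comparison. The correlations don't establish absolute occupancy or freedom from nuclease bias. Use the scatter between backbones in windows of about 150 bp as your guide to how large an insert difference must be to count.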